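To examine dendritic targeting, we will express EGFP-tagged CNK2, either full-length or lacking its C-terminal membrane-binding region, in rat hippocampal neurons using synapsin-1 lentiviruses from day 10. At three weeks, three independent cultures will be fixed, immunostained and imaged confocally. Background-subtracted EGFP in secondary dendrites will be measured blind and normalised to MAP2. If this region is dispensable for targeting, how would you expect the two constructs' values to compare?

Let's follow both proteins through the procedure. The synapsin promoter and EGFP are shared, and expression is neuronal in both cases. Viral dose or protein stability could shift overall brightness, which MAP2 would not correct, so we should check somatic EGFP alongside. Nothing given suggests a large imbalance.

Next come fixation, detergent and washes. Could we selectively wash out the truncated protein because it has lost its membrane anchor? That would matter if we permeabilised before fixing or fixed poorly. Ordinary paraformaldehyde fixation crosslinks soluble proteins well enough to retain even free EGFP, so substantial loss of a large scaffold fusion is unlikely. Any dimming of EGFP by fixative or mountant should affect both constructs alike.

Finally, MAP2 gives us a reference for the dendritic shaft. The deletion would have to change dendritic calibre or MAP2 content appreciably to distort the ratio, and we can see that in the same images.

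If the region is dispensable, we expect similar EGFP/MAP2 values in secondary dendrites, with a truncated to full-length ratio near one. That would show that the protein reaches dendrites without this region, although its distribution between membrane, spines and cytosol could still differ.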